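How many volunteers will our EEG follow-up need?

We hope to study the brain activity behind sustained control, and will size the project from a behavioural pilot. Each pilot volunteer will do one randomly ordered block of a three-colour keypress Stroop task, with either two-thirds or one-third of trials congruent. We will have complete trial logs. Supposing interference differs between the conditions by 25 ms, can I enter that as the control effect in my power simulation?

First re-estimate the difference, allowing for whether each word required the same response at its latest earlier presentation, however remote. In this task's first blocks, doing so abolishes the effect, while allowing for previous-trial congruency roughly halves it. Other labs' findings are mixed, so check your pilot.

Using complete logs, score matches +0.5 and mismatches −0.5 within each block, leaving out first presentations. Fit multilevel congruency-by-condition models with and without this score on the same rows. Base your simulation on the adjusted interaction and its uncertainty. If that is narrowly bounded around zero, redesign the task before booking EEG sessions.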